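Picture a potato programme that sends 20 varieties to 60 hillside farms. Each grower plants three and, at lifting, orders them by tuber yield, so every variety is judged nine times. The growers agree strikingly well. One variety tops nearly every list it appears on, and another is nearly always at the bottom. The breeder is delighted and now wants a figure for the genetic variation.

Those two varieties with almost no upsets should catch your eye. We know where they belong, but hardly know how far away they are. Follow them through the calculation.

First we fit a Thurstonian model, with unit normal error variance and one variety anchored at zero. Next we turn the covariances into quasi-variances, q, chosen so that qi + qj approximates the variance of each difference. Finally we fit the estimated means by REML, with variety random and weights 1/q.

You might expect our two extremes to inflate the genetic variance. But their q values are huge, so they barely count, and the answer tends to be too small. Plot q against the means and look for those runaway tails.

What should the breeder do? Keep every variety and add farms, or settle for the order. Around 30 farms each generally serve until genetic SD reaches twice the residual SD. Beyond that, even 100 may fall short. These are rough, simulation-based guides, so simulate the actual design, including spreads wider than the estimate.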